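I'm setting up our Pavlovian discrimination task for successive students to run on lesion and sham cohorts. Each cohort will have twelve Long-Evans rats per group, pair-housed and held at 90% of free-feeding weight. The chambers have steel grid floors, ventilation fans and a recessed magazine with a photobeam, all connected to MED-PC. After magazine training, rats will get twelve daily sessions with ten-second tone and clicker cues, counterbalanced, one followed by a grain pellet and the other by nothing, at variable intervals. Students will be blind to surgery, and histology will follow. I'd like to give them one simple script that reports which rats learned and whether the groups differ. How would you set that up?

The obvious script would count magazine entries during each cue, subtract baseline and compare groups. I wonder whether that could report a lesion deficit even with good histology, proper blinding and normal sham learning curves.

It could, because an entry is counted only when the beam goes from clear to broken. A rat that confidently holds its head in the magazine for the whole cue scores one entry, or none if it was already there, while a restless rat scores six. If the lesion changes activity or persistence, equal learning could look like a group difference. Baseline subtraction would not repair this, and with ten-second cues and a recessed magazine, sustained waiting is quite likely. Would switching to time in the magazine solve it, or just fail different rats? One that makes several quick visits during the rewarded cue and one lingering visit during the other could accumulate equal times. Another might differ mainly in how soon it arrives. The pellet comes whatever the rat does, so nothing forces a common style, and I cannot assume that one measure will suit every lesion and cohort. Any single measure risks reporting style as failure to learn.

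I would have the script extract entries, time and cue duration minus first-entry latency on every trial, before pellet delivery. To keep the output simple, it would z-score each within each rat, pooling cues and sessions, and take that rat's first principal component, oriented toward approach. This weights the measures by the rat's own behaviour without using cue labels. Groups would be compared on that score through the group × cue and group × cue × session interactions, with all three raw measures reported alongside. A rat would count as a learner if its combined score reliably favours the rewarded cue late in training, as a nonlearner only if every measure agrees, and otherwise as uncertain.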